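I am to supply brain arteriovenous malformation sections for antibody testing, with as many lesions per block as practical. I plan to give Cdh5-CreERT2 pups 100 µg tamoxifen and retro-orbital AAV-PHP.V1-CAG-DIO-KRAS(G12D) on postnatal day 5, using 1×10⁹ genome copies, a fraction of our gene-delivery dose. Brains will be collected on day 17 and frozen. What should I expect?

My dose descends from one meant to reach cells everywhere. Numbers borrowed like that stay too close to their original purpose, which matters when the new job needs much less. If I wanted a couple of separate lesions in adults, this would be about thirty times too much, probably because rare initiating events suffice. I would need about 3×10⁷ copies.

But I want crowded tissue, twelve days after injection. Abundant lesions within two weeks are exactly what 1×10⁹ copies suits, and survival to adulthood doesn't enter into it.

I therefore expect dozens of lesions per brain, perhaps approaching 60, though that figure rests on few animals. The lesion count I want should set the dose, and here it agrees with the plan. I'll inject 1×10⁹ copies and collect on day 17.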